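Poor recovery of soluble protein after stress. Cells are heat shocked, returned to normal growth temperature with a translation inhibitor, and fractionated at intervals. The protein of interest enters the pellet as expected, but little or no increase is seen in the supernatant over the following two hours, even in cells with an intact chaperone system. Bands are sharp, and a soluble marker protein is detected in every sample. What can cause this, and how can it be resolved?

Most likely the inhibitor is preventing cells from making the extra chaperones that disaggregation needs. For yeast, precondition at 37°C for 30 to 60 minutes before the shock, and add the inhibitor only afterwards. A parallel recovery without inhibitor is a quick check, although new synthesis will contribute to that signal.

The shock may instead be too severe. Try 42°C for 10 to 15 minutes, check viability, and recover in fresh glucose medium, since disaggregation needs ATP.

Alternatively, released protein may be degraded, so run total, supernatant and pellet together. A shrinking pellet with a falling total indicates degradation, which proteasome inhibition may reduce, whereas a persistent pellet indicates failed disaggregation.

If neither change helps, extend recovery to four hours and include luciferase as a positive control. Some proteins simply remain aggregated.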